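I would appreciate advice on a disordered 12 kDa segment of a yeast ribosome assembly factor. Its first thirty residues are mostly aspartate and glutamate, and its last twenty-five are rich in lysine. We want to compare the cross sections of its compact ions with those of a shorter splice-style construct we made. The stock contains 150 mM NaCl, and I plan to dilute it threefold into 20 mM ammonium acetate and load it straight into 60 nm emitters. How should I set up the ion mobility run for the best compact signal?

The acidic start and lysine-rich end are the important detail, because their attraction probably holds the chain compact. Your dilution leaves 50 mM NaCl, which can screen that attraction enough to remove much of the compact population. The emitters will tolerate the salt, but expect larger, more highly charged ions despite their sodium adducts.

Exchange both constructs thoroughly into about 20 mM ammonium acetate instead, and check that they stay soluble. Calculate ionic strength as I = ½Σcᵢzᵢ² from all ion concentrations and charges. Include the ammonium acetate, since raising it also opens such chains.

Use one emitter size and the same gentle source settings throughout. Record every charge state, weight its area-normalised cross section distribution by its share of the intensity, and sum the distributions. Compare means and compact fractions across replicates, then select intense, low-charge ions with compact mobility.

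This behaviour has been established for only one protein. Check it by adding 25 mM NaCl back to an aliquot, alongside a folded protein of similar mass, which should not expand.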